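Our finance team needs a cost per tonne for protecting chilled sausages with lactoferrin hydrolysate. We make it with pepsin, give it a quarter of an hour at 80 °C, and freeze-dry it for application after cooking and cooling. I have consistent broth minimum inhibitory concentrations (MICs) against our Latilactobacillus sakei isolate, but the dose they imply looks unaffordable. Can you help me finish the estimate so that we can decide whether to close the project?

Remeasure potency before costing, because your 80 °C step could be inflating the dose. Lactoferricin's heat tolerance does not guarantee the whole digest's. Losses around twentyfold are possible, though too thinly documented to use as a correction.

Split fresh digests, heating one half and stirring 1 M NaOH into the other until it stabilises at pH 8.0. Match pH and salt, then compare MICs. Heated-to-unheated ratios repeatedly reaching four justify switching processes. Establish the unheated material's effective dose on sausages, then multiply kilograms needed per tonne by cost per kilogram.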